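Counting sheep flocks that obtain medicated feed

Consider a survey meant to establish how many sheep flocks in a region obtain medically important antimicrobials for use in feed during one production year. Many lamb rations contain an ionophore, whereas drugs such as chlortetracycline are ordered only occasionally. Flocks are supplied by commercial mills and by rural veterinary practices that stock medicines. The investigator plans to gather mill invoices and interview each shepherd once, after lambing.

The design needs a third source, the records of the veterinary practices. A premix sold directly by a veterinarian leaves no mill invoice. A one-off interview can overlook the same buyer, for reasons that are not understood, although it plainly cannot capture purchases made afterward. Two identical lists may thus both be short. They are also not independent if the only mills approached are those the shepherds name.

This undercount is established in Québec dairy herds, where all medicated feed requires a prescription. There it can reach roughly half the herds obtaining the drugs, an estimate based on too few herds to justify adjusting any count. Whether it occurs in sheep, or under other supply rules, is an open question that the investigator should check as follows.

First, collect prescriptions and premix sales from every practice attending each flock, including handwritten prescriptions and those issued earlier but still valid. Second, assign each prescription to a mill delivery, a veterinary sale or no purchase, examining the sales before deciding that it went unfilled. Third, work from deliveries back to prescriptions, retaining any delivery that has none. Fourth, count each flock with a purchase or reported use in any source, and tabulate unfilled prescriptions separately. A purchase shows only that the drug was obtained. Fifth, compare the sources flock by flock for medically important drugs alone, because common ionophore use conceals the gap.

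Interviewers may also try asking about outbreak treatments and veterinary products added to feed or milk, but should not rely on this to find missing flocks. If amounts are wanted, prescriptions must first be checked for omissions, concentrations unlike those delivered, and validity periods written as treatment lengths.

Where additional buyers emerge, add them and continue collecting veterinary records. Where complete records show none, this route has not biased the year's count. Where records cannot be had, report a minimum.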